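A veterinary microbiologist would naturally take a normal gene sequence as good news. But the cattle bacterium Mycoplasma bovirhinis often carries a second version of an antibiotic's target gene, which primers based on the reference strain overlook. A mutation linked to low susceptibility can sit there unseen.

Similarly, influenza typing primers validated mainly on bird viruses can fail on pig swabs full of virus, probably because they fit swine lineages poorly. In both cases, a test built around the familiar version of something understates an unfamiliar one.

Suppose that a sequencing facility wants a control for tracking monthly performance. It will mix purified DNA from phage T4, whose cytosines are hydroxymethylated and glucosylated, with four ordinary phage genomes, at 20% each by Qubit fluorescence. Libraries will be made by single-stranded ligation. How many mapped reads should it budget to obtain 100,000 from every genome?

The budget assumes that one detector responds equally to chemically different material. Whatever it senses poorly will seem scarce, and so be dispensed too generously. Qubit's dye corresponds to the primers, and T4 to the overlooked variant, although here the signal is weakened and can still be corrected.

Qubit appears to under-read T4 about threefold, probably because the modification interferes with the dye. Ligation recovers this DNA fairly well, so T4 takes roughly two to three and a half times its nominal share. Severe loss occurs with another method, multiple displacement amplification. The obvious budget of 500,000 reads would therefore leave the four ordinary genomes short.

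If the facility keeps its recipe, it should weight T4 by three, predicting about 43% for T4 and 14% for each companion, and budget around 700,000 reads. Better, it should remove RNA and free nucleotides, measure every stock by both absorbance and fluorescence, and pool by absorbance. A pilot should then set the final depth, since T4 may retain a modest library penalty.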